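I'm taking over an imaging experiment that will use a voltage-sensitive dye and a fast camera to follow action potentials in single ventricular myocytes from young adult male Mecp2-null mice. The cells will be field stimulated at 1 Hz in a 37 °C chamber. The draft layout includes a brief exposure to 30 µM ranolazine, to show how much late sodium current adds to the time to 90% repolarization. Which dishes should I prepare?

Using a camera doesn't alter the pharmacology. These are the cells in which 30 µM ranolazine stretches the action potential, even with late current inhibited and hardly any IKr potassium current to block. My drug dishes will get 10 µM eleclazine, which shortens it. Since that also happens without the mutation, I'll treat wild-type dishes alongside, and judge each cell's percentage change against vehicle dishes imaged equally long. Before assigning the shortening to late current, I need to reproduce it with an unrelated selective inhibitor, so I'm adding dishes for one.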